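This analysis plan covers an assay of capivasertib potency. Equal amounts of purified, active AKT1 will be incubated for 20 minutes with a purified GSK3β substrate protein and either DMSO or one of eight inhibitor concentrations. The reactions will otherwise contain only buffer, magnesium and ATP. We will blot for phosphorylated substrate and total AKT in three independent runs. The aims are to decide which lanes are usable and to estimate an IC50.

The reactions contain purified proteins and last only 20 minutes. Total AKT becomes an unreliable reference in some living cells exposed to ATP-competitive inhibitors for many hours, where its signal can fall during a successful treatment. Protein loss, poorer antibody binding to heavily phosphorylated AKT and off-target drug action are all candidate explanations, and none has a route here. These tubes have no machinery to degrade AKT, no upstream kinases or phosphatases to alter its regulatory phosphorylation, and no cellular pathways for the drug to disturb. Equal enzyme inputs should give equal total AKT bands.

The analysis will therefore follow standard practice.

1. We will use dilution series to confirm that both antibody signals lie in their linear ranges, and a time course to confirm that product still accumulates linearly at 20 minutes.

2. ATP, substrate and DMSO concentrations will be held constant. Each blot will carry vehicle reactions and a blank without enzyme.

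3. After subtracting local background, we will compare each total AKT band with the vehicle mean on the same blot. The tolerance will be fixed beforehand from the scatter of replicate vehicle lanes.

4. For lanes within tolerance, we will subtract the blank's phosphosubstrate signal and divide the remainder by total AKT.

5. Remaining activity will be calculated as 100 × (corrected phosphosubstrate/total AKT with inhibitor) / (corrected phosphosubstrate/total AKT with DMSO).

6. We will fit a four-parameter logistic curve against log concentration for each run. The report will give the geometric mean and range of the three IC50 values, together with the ATP concentration, which affects the apparent potency of a competitive inhibitor.

Constant total AKT will remain an acceptance requirement. Any enzyme-containing lane outside tolerance will be treated as a technical fault, checked for pipetting or transfer error, and repeated.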